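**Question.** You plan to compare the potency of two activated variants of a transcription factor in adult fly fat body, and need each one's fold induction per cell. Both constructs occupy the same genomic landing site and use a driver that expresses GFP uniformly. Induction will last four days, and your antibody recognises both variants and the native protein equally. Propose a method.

**Model answer.** Insertion position is the usual worry, but the shared landing site removes that difference. The subtler issue is inferring individual levels from a collective measurement, in which nonparticipants drag a strong response toward baseline. Whole-neuron extracts, for instance, can miss kinase activation at the cell surface, probably because unaffected internal kinase dominates.

Here, uninduced cells would supply the drag. A variant at ninefold in a quarter of the cells would blot like one at threefold in all of them, so a dose difference could be mistaken for a potency difference.

An evenly expressed reporter can't exclude this, since at least one factor accumulates in only a minority of cells under such a driver. I would immunostain each variant beside uninduced controls, count all nuclei independently, and measure the responding fraction f per animal. With the ratio B from matched blots, I would report f and 1 + (B − 1)/f for each variant, provided the remaining cells stay at baseline.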